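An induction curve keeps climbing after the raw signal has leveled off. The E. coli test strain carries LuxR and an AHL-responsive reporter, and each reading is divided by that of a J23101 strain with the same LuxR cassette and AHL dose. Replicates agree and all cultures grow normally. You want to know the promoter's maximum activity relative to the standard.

The usual first move is to add higher doses in search of the plateau. That can make things worse, because AHL together with LuxR can repress J23101. The ratio then rises as its denominator sinks, reaching perhaps four times its proper value around 20 μM while growth looks fine.

Plot the reference alone. For each dose, take background-corrected fluorescence F, average S = (dF/dt)/OD through exponential phase, and find the fraction lost, r = 1 − S(dosed)/S(undosed). Each of your ratios is too large by a factor of 1/(1 − r).

To repair the curve, divide every test S by the S of the solvent-only reference, and read the plateau from that. Note this choice in your methods, and keep dosed references for diagnosis only. If your cells make AHL, use a reference lacking LuxR and assess the cassette's burden separately.

This behavior has not been widely verified, so confirm the cause. AHL should leave J23101 unchanged without LuxR, and PlacIQ unchanged with it. If PlacIQ drops too, look for a cell-wide effect.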